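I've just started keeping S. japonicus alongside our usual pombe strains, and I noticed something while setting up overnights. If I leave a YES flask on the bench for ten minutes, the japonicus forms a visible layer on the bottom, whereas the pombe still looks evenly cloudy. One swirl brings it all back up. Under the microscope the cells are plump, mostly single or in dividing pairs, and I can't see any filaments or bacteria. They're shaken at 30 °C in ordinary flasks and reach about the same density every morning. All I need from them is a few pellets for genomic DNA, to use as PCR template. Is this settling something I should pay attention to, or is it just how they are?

That's just how they are. Japonicus cells are considerably bigger than pombe cells, so they sink faster. Plump singles and pairs that resuspend with one swirl and reach a consistent density are what a healthy culture looks like, and you don't need to change anything.

The only practical consequence is that you should swirl right before taking a sample. If you measure OD, mix the cuvette and read it straight away.

For your DNA, spin down 1.5 to 5 mL of an overnight at about 3,000 g for three minutes, wash once in water, and either extract or freeze the drained pellets at -20 °C. Your usual pombe prep should work, and glass beads with phenol and chloroform are a dependable choice if you want a lasting stock. Start with 1 µL of a tenfold dilution per PCR. Do design the primers against the japonicus genome, since the two species are too diverged for most pombe primers to work.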